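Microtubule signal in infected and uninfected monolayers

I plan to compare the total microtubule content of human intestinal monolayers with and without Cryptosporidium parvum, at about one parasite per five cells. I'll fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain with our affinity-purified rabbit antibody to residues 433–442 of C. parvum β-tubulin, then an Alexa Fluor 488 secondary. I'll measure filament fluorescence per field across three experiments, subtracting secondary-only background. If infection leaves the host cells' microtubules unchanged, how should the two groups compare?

A peptide antibody recognizes one short sequence, and residues 433–442 lie in β-tubulin's C-terminal tail, which varies greatly between species and isoforms. Missing a few human isoforms would affect both groups alike, but an antibody purified against the parasite's tail will probably miss host microtubules altogether.

The groups therefore should not be expected to match. Uninfected monolayers should sit near background, while infected ones should show small parasite-associated structures, giving a higher signal wherever these are counted as filaments. That difference would say nothing about the host cytoskeleton, and subtracting secondary-only background won't correct it. Use an antibody that recognizes human tubulin, and keep yours in a second channel to mask out the parasites.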